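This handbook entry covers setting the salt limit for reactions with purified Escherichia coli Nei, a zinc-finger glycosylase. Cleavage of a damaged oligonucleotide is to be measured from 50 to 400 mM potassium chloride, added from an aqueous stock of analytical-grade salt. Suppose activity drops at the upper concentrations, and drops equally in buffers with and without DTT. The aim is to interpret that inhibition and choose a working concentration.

1. Read the decline as an ordinary salt effect. Inhibition that survives DTT conceals oxidation in cases such as Fpg treated with 2-thioxanthine, where a disulfide from the DMSO stock ejects the finger's zinc despite added thiol. Potassium chloride cannot form a disulfide or oxidise cysteine. It weakens the electrostatic contacts between protein and DNA, so DTT has nothing to prevent.

2. Hold pH, temperature, enzyme and substrate constant across the series, so that differences in rate reflect salt alone. Count the salt carried in with the enzyme when calculating final concentrations.

3. Take several early time points in triplicate and fit their linear portion. Reactions that approach completion understate the differences between conditions.

4. Divide each rate by the highest rate in the series and plot it against final salt concentration. This shows directly how much activity each buffer costs.

5. Adopt the concentration with the fastest rate for routine reactions, and record the highest concentration that retains 80% of that rate as the lab's salt limit.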